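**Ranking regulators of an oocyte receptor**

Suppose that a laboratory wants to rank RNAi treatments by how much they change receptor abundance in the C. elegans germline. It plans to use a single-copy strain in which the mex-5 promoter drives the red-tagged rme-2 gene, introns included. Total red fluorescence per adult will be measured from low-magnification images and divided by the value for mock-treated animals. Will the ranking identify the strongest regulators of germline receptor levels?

Whole-animal totals cannot establish that ranking, because such a construct can also give intestinal signal. A treatment that changes only the gut could score as a germline regulator.

Before screening, image transgenic and age-matched untagged animals identically, in red and a second channel. Examine gut cells distant from the gonad, where a clear excess restricted to red reveals the tag. If it is present, first try cDNA with synthetic introns at the same locus, then recheck expression and rescue. Rank by totals only with a line lacking that signal, subtracting similarly treated untagged controls.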